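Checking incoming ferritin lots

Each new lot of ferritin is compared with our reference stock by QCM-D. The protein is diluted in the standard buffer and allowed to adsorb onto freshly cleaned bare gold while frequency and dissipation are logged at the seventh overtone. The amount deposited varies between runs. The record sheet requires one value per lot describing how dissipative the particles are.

Particles raised on tethers have no reachable zero-coverage ratio and need the fit ΔD = a|Δf|^0.85. This ferritin touches the gold directly, so ordinary extrapolation applies.

1. Zero both signals before injection, because offsets distort small shifts.
2. Plot ΔD/|Δf| against |Δf|, omitting the earliest points because noise dominates them.
3. Fit a straight line below roughly 5% coverage, since crowding makes the frequency response nonlinear beyond that.
4. Record the intercept beside the reference value, because it estimates the isolated-particle ratio regardless of the final amount deposited.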